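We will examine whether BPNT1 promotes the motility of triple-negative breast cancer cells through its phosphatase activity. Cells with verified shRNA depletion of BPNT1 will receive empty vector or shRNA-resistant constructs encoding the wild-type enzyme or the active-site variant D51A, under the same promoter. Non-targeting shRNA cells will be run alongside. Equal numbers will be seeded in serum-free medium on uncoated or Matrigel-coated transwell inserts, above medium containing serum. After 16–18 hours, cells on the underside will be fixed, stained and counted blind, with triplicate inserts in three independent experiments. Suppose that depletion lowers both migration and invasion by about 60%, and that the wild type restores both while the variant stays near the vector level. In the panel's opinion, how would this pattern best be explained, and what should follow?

Rescue by shRNA-resistant wild type makes an off-target effect unlikely, so the interpretation rests on why D51A fails. A shared promoter does not guarantee equal protein, and an unstable variant would resemble empty vector whatever the role of catalysis. However, D51A would have to accumulate at close to the depleted level, or be largely misfolded, to give no rescue. Replacing an active-site aspartate in this metal-dependent phosphatase family usually disables catalysis while preserving the fold, and expressed constructs often exceed endogenous levels. A modest shortfall is plausible, but one large enough to explain the result is unlikely.

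Serum withdrawal does more than establish a gradient, since it also stresses cells. BPNT1 loss allows its substrate, 3′-phosphoadenosine 5′-phosphate (PAP), to accumulate, which could reduce growth or survival and lower the counts. Explaining a 60% fall would require roughly 2.5-fold fewer viable cells within 16–18 hours. Proliferation cannot reasonably produce that gap, and such extensive death should be conspicuous.

The remaining materials offer little alternative. Matrigel supplies adhesion ligands and growth factors, but the same deficit appears without it. Detachment, membranes, fixation and staining are shared by all groups, and counting cells avoids dependence on dye uptake per cell. Vector and selection effects are controlled by the empty-vector comparison.

The pattern is therefore best explained by BPNT1 promoting motility through its phosphatase activity. The equal fall in invasion probably reflects that same motility defect, without demonstrating a separate role in matrix degradation. The next steps are a routine immunoblot confirming comparable wild-type and D51A protein, a parallel viable count under assay conditions, and measurement of PAP, which should rise with depletion and fall only with wild-type rescue. Single-cell tracking and repetition in another triple-negative line would then define the defect and its generality.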